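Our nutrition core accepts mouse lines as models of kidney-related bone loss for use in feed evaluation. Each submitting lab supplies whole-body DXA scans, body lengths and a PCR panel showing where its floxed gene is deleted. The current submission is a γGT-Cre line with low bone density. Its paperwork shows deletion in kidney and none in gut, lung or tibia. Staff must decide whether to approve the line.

1. Request excision PCR on spine from several mice. γGT-Cre can act there despite a negative tibia, which has a different embryonic origin. Evidence across lines is thin, so check each submission.
2. Inspect tails for curls and radiograph spines in both genotypes, because wedged or fused vertebrae can alter length and whole-body DXA without kidney involvement.
3. If either check is positive, mark those readouts as potentially confounded. Base approval on excision-negative limb bones plus mineral and hormone measurements, since a real renal effect may coexist with local defects.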